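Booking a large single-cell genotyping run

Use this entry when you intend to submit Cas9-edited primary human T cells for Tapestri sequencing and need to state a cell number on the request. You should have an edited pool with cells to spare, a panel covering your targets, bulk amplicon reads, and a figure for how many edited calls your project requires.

1. Inspect each target's bulk reads for a large share of long deletions. At a PDCD1 site of that kind in primary human T cells, Tapestri shows much less editing than bulk, with deletions over roughly 40 bp depleted. A booking based on total editing can therefore come up short.
2. For such targets, draft the budget from small-indel reads divided by all bulk reads. This allows for every long deletion being missed.
3. Pilot one pool in both assays and overlay indel-length histograms as fractions of all alleles. Check each target, since a sound panel can contain an affected site.
4. Where only long deletions are short in the single-cell data, beyond replicate scatter, replace the draft figure with the pilot's single-cell rate.

Is this sure to work? You can plan on the pilot rate, because it measures what the assay calls. The draft figure is uncalibrated and may oversize the run. Extra cells do bring more edited calls, but leave the gap intact. A redesigned amplicon, even a longer one, is only worth a try. If you need long deletions counted, try one and repeat step 3 before booking.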